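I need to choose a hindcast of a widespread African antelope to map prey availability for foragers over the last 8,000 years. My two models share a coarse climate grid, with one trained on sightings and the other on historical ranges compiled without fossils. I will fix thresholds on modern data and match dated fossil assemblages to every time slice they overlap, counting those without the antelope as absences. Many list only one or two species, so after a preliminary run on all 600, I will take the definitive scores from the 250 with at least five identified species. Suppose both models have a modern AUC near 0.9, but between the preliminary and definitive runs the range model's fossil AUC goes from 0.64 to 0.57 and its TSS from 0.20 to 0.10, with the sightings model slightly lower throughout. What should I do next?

Removing short species lists should remove false absences, since a list of one or two animals can easily miss an antelope that lived nearby. That ought to improve a sound model's scores, yet mine fell. The thresholds were fixed, and AUC does not depend on them anyway. The coarse grid and dating rule could depress performance, but both runs share them. What changed is which assemblages I scored.

Chance could contribute. With reasonably balanced classes, an AUC from 250 assemblages has a standard error near 0.04, and more if sites cluster. I therefore cannot clearly distinguish 0.57 from guessing, or trust the range model's slight lead. Nor can the modern scores settle the choice, since they do not test transfer through time.

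Why would a list be short? Poor preservation and selective reporting are possibilities, but so is a place that supported few large animals. Deserts could supply many short lists from which this antelope was truly absent, and both models would readily predict those absences. My filter would then discard correct absences along with false ones. For a widespread species, the remaining sites would mostly lie in suitable country, where absence reflects hunting choices or local habitat that the grid cannot resolve. AUC and TSS would both fall without either map becoming less accurate.

That would mean the models can outline where the antelope lived but say little about its availability within that outline. Alternatively, poor recording may happen to coincide with low predicted suitability, making the preliminary scores flattering. I lean towards the first reading, but these totals cannot separate them.

I will hold off choosing and compare the 350 excluded assemblages with the 250 retained, mapping presences and absences against predicted suitability and independent evidence of past habitat. If the lost absences cluster in truly inhospitable country, I will use the range model provisionally for broad limits only. Otherwise, I will treat neither as validated. In both cases, I will report the planned definitive scores alongside the preliminary ones.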